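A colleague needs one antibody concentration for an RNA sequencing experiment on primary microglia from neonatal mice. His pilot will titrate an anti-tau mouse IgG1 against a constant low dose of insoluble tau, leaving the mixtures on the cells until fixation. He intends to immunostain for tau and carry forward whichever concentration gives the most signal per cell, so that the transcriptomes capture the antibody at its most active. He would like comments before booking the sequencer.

Change the selection rule so that it rewards the largest fall in tau staining against a matched isotype control. Staining records entry minus loss, and active IgG1 antibodies bring it down to about one-third to two-thirds of control in these cultures. His brightest condition could therefore be the concentration at which the antibody does least.

A workable score at each concentration is 1 − (antibody ÷ isotype), using tau spot area per viable cell from the same cell preparation.

Before choosing, he should compare complexes with and without Fcγ receptor blockade at the pilot's endpoint. About 3 µg/ml anti-CD16/CD32 works when given 1.5 hours early and again with the complexes. If this brightens the cells, his original rule would misjudge receptor-dependent activity. Blockade can take staining to about twice control, a size established for only one antibody.

The score should go into his methods as net lowering of cellular tau staining, since reduced entry could also produce it. He should then sequence at the concentration with the greatest lowering.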